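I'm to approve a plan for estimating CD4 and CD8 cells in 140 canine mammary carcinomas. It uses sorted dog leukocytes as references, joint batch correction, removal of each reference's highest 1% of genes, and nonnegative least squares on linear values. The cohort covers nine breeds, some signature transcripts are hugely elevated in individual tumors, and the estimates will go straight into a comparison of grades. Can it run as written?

What catches my eye is that two nearly interchangeable profiles will feed on one signal. With a finite supply, either can look weak just because the other takes more. I remember that Cas9 cuts its target poorly when surrounded by competing DNA, with sheared genomic DNA especially potent for reasons still unknown.

My competition is only numerical. A giant transcript, once its residual is squared, could pull T cell signal into one subset and drain the other. If that transcript tracks grade, I might report a shift in subsets that never occurred.

In human tumors, such genes slip past reference trimming and can drive the estimates to r ≤ -0.3. In dogs this is a suspicion, and the threshold is borrowed, so I'll add a check before anyone interprets or merges subsets. If r is that low, I'll gather each tumor's highest remaining signature gene, drop them all from every tumor and reference, and refit, repeating until r exceeds -0.3. If a few outliers are responsible, little pruning should be needed. I'll record the removals and both correlations, then request CD4 and CD8 staining to settle which estimates to trust.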